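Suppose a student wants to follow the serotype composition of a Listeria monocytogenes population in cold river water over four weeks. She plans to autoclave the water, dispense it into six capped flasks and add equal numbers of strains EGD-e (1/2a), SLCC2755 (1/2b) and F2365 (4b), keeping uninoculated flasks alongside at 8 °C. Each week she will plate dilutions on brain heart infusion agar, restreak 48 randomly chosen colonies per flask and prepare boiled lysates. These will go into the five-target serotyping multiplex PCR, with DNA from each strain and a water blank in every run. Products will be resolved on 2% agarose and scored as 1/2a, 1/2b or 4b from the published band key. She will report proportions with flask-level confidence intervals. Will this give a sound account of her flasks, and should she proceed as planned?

Let's trace a cell from the flask to its entry in the spreadsheet. Autoclaved river water holds perhaps a few milligrams of organic carbon per litre, so we expect limited growth followed by persistence or slow decline. Some cells may stop forming colonies, but proportions among culturable cells remain a meaningful measure, and nonselective agar is kind to injured ones. Oxygen, at roughly 10 mg per litre plus the headspace, should outlast the usable carbon at 8 °C.

With 48 colonies, we expect about 16 of each strain initially, with a standard error of roughly seven percentage points per flask, or three across six flasks. That will reveal substantial shifts. Restreaking also means that each PCR contains one strain, so the templates aren't competing for reagents and amplification efficiency cannot distort their proportions.

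Now we can work out the bands. All three strains give prs at about 370 bp. SLCC2755 adds ORF2819 at about 470 bp, and F2365 adds both that and ORF2110 at about 600 bp. A 2% gel separates these easily. The key expects a 1/2a strain to add only lmo0737, at about 690 bp. However, EGD-e also carries lmo1118, which gives a band near 910 bp, and the key assigns that combination to 1/2c. Although serologically 1/2a, EGD-e belongs to a clonal group dominated by 1/2c strains.

Read literally, the key would therefore misname or exclude about a third of her starting population, making 1/2a seem absent or suggesting contamination. Her EGD-e control would show the same extra band, which helps only if she lets that control overrule the key.

I'm confident that this mismatch is the main risk, and it needs just one change. She should score colonies against the patterns of her three reference strains, recording in advance that the 1/2c-type pattern represents EGD-e and counts as 1/2a. Because the flasks contain only three known strains with distinct patterns, that assignment is unambiguous, and she can otherwise proceed as planned.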